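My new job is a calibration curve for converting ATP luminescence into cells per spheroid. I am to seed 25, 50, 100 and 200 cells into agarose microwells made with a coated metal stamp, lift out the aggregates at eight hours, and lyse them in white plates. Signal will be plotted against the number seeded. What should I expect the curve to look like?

The horizontal axis counts what goes in, while the vertical axis measures only what collects at the bottom of a molded cavity. Withdrawing a tool from soft material can leave pits and ledges, and these stop falling particles with no adhesion needed. Less then arrives than was sent.

Here, cells left on the walls would never reach the lysis plate. If each well loses a similar fraction, I should get a handsome straight line whose slope is too shallow. If the fraction varies, I'll get scatter too. With half the cells left behind, every unknown read from that curve would appear to contain twice its real number, and good linearity would give me no warning.

Agarose damaged by demolding can strand a tenth to a half of the seeded cells, even when the mold is coated. Most stay put for days, so harvesting a little later won't rescue me. The evidence for that range is thin, and I can't predict my own slope from it. My four seeding numbers are simply ceilings.

For each level, I'll count about ten test dispenses from a stirred suspension. At eight hours I'll image several spare wells per casting batch from rim to bottom, using labeled cells, and subtract those outside the aggregate from those delivered. Nuclear counts in a few aggregates should agree with the difference. That measured number, with its standard deviation, will go on the horizontal axis, and I'll list the seeded number separately.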